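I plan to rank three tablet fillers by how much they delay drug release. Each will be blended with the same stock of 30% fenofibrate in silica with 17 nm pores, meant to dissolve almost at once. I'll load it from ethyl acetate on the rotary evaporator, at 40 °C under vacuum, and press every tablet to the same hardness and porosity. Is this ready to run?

Uneven compaction would be the usual objection, but you are matching hardness and porosity.

I would look further upstream, where a solution is concentrated cold around a porous solid. Cold liquid reaches its solubility limit sooner, and the solute probably starts crystallizing before the solid has adsorbed it. For fenofibrate on silica, that route leaves some crystals and slows release considerably. Your stock would bring a delay of its own to every tablet, which could mask differences between fillers and make them seem interchangeable.

Change the evaporation before you make the stock. For each 8 g, use 2.4 g of fenofibrate, 5.6 g of silica and 100 mL of ethyl acetate. Boil off the solvent at 77 °C, vented to atmosphere, and save the vacuum for a final 30 minutes below 10 mbar once the liquid has gone. Simply warming the bath with the pump running won't do, because pressure fixes the temperature of a boiling liquid. Check residual solvent, and confirm that the loose powder releases over 80% in ten minutes before pressing any tablets.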